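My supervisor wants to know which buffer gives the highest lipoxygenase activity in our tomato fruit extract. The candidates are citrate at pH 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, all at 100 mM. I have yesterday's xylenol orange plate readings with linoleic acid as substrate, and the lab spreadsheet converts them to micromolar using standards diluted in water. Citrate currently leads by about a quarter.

Before ranking these, I have to ask whether a micromole of product makes the same color in all four solutions. I cannot assume so. Buffer identity and starting pH alter this assay's response despite the reagent's large surplus of acid. Citrate at pH 5 may read around half again as high as Bis–Tris at pH 6, enough to manufacture its lead. That estimate has little evidence behind it, so I need slopes from our own solutions.

Tomorrow's plate will carry four dilution series of hydroperoxide, each with a zero, made from the very buffer stocks I use for the repeated reactions. Each buffer also gets a control without extract. Controls alone would only remove background and leave the differences in sensitivity untouched.

I will fit the straight portion of each series and replace the spreadsheet's single factor with (sample A570 − control A570) / slope for that buffer and pH. A separately prepared, known amount of linoleic hydroperoxide will show whether the four conversions agree. Then I will rank the candidates by product formed per minute.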